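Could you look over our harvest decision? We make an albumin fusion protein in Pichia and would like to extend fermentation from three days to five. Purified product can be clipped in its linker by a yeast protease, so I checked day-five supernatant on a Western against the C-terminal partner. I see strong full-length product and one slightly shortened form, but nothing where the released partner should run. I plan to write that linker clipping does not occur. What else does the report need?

It needs evidence that your blot would reveal that particular fragment. A released piece can carry the whole epitope yet give very little signal, and seeing the other shortened form does not establish sensitivity to it.

First, clip purified product with a tenfold protease series, choose a digest rich in released partner, and confirm its identity by mass spectrometry.

Next, examine that digest by Coomassie and Western in parallel. Estimate relative moles as stain intensity divided by sequence-calculated mass, keeping signals linear. Compare blot signal per mole for the partner and the full-length protein. There is too little evidence to predict the difference, so you have to measure it.

Then do the deciding test. Denature some supernatant, add decreasing amounts of digest, and blot exactly as before. Include a level matching the most clipping you could accept.

If that spike is clearly visible, report that released partner is below your measured detection limit. If it is invisible, your result is inconclusive. Try another antibody or targeted mass spectrometry of that gel region before extending fermentation.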